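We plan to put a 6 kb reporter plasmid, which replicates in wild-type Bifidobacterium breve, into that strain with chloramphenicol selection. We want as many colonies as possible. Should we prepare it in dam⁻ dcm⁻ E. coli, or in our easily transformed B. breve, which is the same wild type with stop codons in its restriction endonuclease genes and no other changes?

**Best answer:** Maintenance is no concern, since the plasmid replicates in your recipient.

Borrowing a convenient relative's DNA marks can be risky, because each strain's defences accept their own pattern. Plasmid from another Bifidobacterium strain can do worse than unmethylated DNA, probably because it leaves restriction sites exposed while attracting enzymes that cut methylated DNA.

That requires the two patterns to differ, however. Your donor comes from the recipient and retains its methyltransferase and specificity genes, so the plasmid will arrive marked as the recipient's own.

Use the B. breve donor. Such matched DNA has a large advantage in the few strains examined. Purify the plasmid and electroporate about 250 ng into 100 µL of wild-type cells.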